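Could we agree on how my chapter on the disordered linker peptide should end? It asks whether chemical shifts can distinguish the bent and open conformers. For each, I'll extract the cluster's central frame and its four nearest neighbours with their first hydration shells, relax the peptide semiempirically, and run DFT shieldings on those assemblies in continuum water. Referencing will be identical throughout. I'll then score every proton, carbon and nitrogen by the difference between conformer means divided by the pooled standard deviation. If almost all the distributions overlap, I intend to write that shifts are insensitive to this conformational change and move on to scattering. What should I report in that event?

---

Identical referencing removes a common offset, and much of the systematic DFT error should cancel between conformers. Choosing five frames near each cluster centre understates conformational spread, but that would exaggerate separation, so it wouldn't explain overlap.

What, then, sets the pooled standard deviation? The frames are presumably neighbours in peptide coordinates, yet the peptide continually makes and breaks hydrogen bonds with water. Each frame therefore carries a different frozen shell, and relaxing the peptide lets it adapt to that particular arrangement. The continuum doesn't average this away. Individual hydrogen bonds can move amide proton shifts by around a ppm and nitrogen shifts by several, with carbonyl carbons also affected. I think it likely that much of the spread will come from water placement, though results differ between labs on how far this obscures conformational differences.

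An NMR measurement averages over those arrangements, which exchange in picoseconds. Two conformers can have heavily overlapping snapshot distributions and still have readily measurable differences in mean shift. The proposed score therefore divides by fluctuations the spectrometer never resolves, and five frames give poor estimates of the means: even if they are independent, the 95 percent interval on a difference spans roughly 1.5 standard deviations either way.

In that event I would report the mean differences in ppm with their intervals and write: "With five hydrated snapshots per conformer, these calculations did not resolve shift differences above snapshot variability, which probably includes a large solvent contribution." To end more decisively, I would average over many independent solvent configurations for each conformer until the means settle, then compare their differences with experimental precision and the remaining prediction error. Moving on to scattering is reasonable, but without that averaging the chapter should leave the sensitivity of shifts undetermined.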